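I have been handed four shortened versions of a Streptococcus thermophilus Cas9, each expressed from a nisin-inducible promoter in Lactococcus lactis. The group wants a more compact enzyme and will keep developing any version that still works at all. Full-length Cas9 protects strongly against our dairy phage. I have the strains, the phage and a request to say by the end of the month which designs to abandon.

Most people would spot phage dilutions first, since the full-length enzyme gives such a large signal. But I need to detect faint activity, and a weak enzyme may allow normal plaquing, probably because successive infections swamp it. I could end up discarding a working design.

I will count transformants instead. I need a compatible empty vector, a version with the protospacer and a functional PAM, and a matched version with a known escape mutation. Nisin goes in before I make the cells competent, so that loaded Cas9 is already waiting. I will electroporate each plasmid into three independent batches of every strain, including full-length and no-spacer controls.

For each batch, I will take log10(empty/target) of the colonies per microgram and subtract the no-spacer value. Any repeatable reduction that spares the escape plasmid keeps a design alive. I will abandon one only if its confidence interval includes zero and excludes about 0.5, a provisional margin.

The evidence for better sensitivity is narrow and comes from E. coli Cascade, so I will also put a known weakened control through both assays.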